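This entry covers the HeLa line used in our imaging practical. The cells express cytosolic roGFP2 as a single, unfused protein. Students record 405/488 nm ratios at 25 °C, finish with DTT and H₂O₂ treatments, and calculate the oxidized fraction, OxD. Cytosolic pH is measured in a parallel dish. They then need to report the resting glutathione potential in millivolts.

1. Check the construct, because an N-terminal glutaredoxin can make the roGFP2 midpoint about 10 mV more negative. This line's sensor has nothing attached, so that concern does not apply.
2. Use the usual −280 mV, which adequately describes free roGFP2.
3. Calculate E = −280 + 12.85 ln[OxD/(1 − OxD)] − 59.16 × (pH − 7). The last term is needed because the midpoint refers to pH 7.0.
4. Trust only readings between roughly 10% and 90% oxidation, since the response flattens beyond them.
5. Record the midpoint and pH so that others can recalculate.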